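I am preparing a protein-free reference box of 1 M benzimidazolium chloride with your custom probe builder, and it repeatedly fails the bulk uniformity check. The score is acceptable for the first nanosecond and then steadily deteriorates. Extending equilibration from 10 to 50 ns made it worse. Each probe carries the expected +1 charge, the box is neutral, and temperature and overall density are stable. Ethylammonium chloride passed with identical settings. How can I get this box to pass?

To pass at 1 M, you probably need a repulsion between ring centres. Benzimidazolium is very likely stacking into clusters despite its charge, which ethylammonium cannot do, and longer equilibration just lets them grow.

Inspect the last frame and plot the largest cluster size over time. Growing ring stacks confirm it. If chloride bridges dominate instead, check that the ion parameters match your water model.

Rebuild with an uncharged dummy atom held at each ring system's centre. Give dummy pairs a Lennard-Jones Rmin of 12 Å (Rmin/2 = 6 Å in Amber) and ε of 0.0001 kcal/mol, zeroed against all other types. These values may need tuning, so check that the stacks disappear. This also suppresses stacked pairs in pockets. If those matter, rebuild at 0.1 to 0.25 M instead. Failing that, try imidazolium.

Keep the pass threshold, but average over longer windows if you dilute, since dilute boxes are noisier. Check that the score holds for 50 ns in three replicas, then use the same concentration and parameters in your protein runs so that the reference remains valid.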